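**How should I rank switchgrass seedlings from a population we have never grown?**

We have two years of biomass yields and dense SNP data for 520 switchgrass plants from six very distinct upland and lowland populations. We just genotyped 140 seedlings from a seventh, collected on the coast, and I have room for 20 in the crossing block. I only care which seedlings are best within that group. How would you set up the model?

**Best answer**

Most people would start with genomic BLUP, add population or a few principal components (PCs) as fixed effects, and check it by random cross-validation. That check will probably show a tie with the simpler model, because the test plants' own populations remain in training. Your coastal seedlings have no such support.

For an absent population, those fixed effects can scramble the internal ranking. Expect a population factor usually to shave several hundredths off the predictive correlation, sometimes more. The likely reason is that yield differences among populations carry information about alleles that also vary among your seedlings. PCs usually matter little but can occasionally remove several tenths. Their slopes are unshrunk, which is risky along axes where training plants barely vary.

Here is what I would do instead.

First, correct yields for blocks, years and trials without erasing genetic differences between populations.

Second, compute the genomic relationship matrix G for all 660 plants. Fit y = μ + u + e with Var(u) = Gσ², leaving the intercept as the only fixed term. Take the 20 seedlings with the highest predicted u.

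Third, train on five populations and correlate predictions with yields inside the sixth, rotating through all six for each model you are considering. Look at the worst drop alongside the average, and change models only for a consistent advantage. Other groups have had mixed results, so do run this check.

Fourth, remove the top PCs' contribution from G. If little still connects the coastal plants to the rest, put less faith in your shortlist.

Should marker effects seem to vary by population, try multiplying the marker cross-product XX′ elementwise by a Matérn correlation of distances in leading PC space. Estimate scale and shape by REML from several starting values. As a tentative rule, require both a clearly lower BIC and success in the third step, since marginally better fit can accompany much worse prediction.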